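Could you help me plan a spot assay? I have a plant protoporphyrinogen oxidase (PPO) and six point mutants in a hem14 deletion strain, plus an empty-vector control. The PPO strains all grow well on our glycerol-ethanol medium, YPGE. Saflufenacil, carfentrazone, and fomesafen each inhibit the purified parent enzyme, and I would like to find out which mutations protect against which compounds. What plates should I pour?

The usual choice is one batch of YPGE with a modest amount of each herbicide, but that can leave the parent growing as well as any resistant mutant. You may need 200–600 times the enzyme IC50, and you need to select pH compound by compound.

Saflufenacil works better in acid, probably because its uncharged form enters cells. That fraction is 1/(1 + 10^(pH − pKa)), which, with a pKa of 4.4, gives 96% at pH 3 and 2.5% at pH 6. Carfentrazone is weaker at pH 3, which the equation does not explain. I would therefore proceed empirically.

1. Make one batch at pH 3 and another at pH 6. Add acid only once the autoclaved medium has cooled, since hot acid breaks down agar.
2. Dissolve each herbicide at 100 mM in DMSO, noting whether your carfentrazone is the ester or the acid.
3. Take 500 µM saflufenacil at pH 3 (5 mL stock per liter) and 100 µM carfentrazone at pH 6 (1 mL per liter) as first guesses. Inspect the plates for crystals.
4. Pour herbicide-free partners with the same pH and DMSO, initially 0.5% and 0.1%. All PPO strains should grow on them, and the empty vector should fail.
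5. Run the parent alone at both pH values, halving and doubling the doses. Select a condition for each herbicide that leaves almost no growth. This step matters most, because my guesses rest on qualitative evidence from one enzyme in one host.
6. Spot the mutants beside the parent, with about four biological replicates, and score each relative to its partner plate.

Be prepared for fomesafen to do nothing at either pH, even at 500 µM. If the parent survives, make no resistance calls for that compound and move to purified enzymes or plants. Finally, do not read your plate doses as potency rankings or field resistance levels.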